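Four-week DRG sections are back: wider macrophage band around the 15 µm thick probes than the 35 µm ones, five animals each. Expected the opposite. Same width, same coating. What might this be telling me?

My first suspicion is that the thin probes did more damage going in. At equal width and material, they are about 13 times less stiff in bending, so they can bow, wander or need extra passes. If only the thin ones needed a shuttle, its footprint could explain the result. And if these are silicon, both are so much stiffer than the ganglion that thinning may bring little benefit.

I'd consider these explanations, in order:

- Insertion injury would show as curved or enlarged tracks, local neuron loss and old bleeding. Check your surgical notes and run a Perls stain for iron on adjacent sections. If the probes pierced the capsule unaided, check that their buckling load exceeds puncture force with a free tip (effective length factor 2 rather than 0.7). On a curved, mobile ganglion the tip can move sideways, cutting that load up to eightfold. Film a cadaver insertion to see whether yours bow. The fix is a capsule pilot hole and identical insertion support for both groups.
- Sectioning or measurement could inflate the band. A deflected probe gets cut obliquely, and measuring from the track center or a collapsed hole can bias comparisons. Remeasure blind from the tissue edge at matched depths, comparing cell body regions and fiber regions separately.
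- Chronic movement would give elongated tracks, displaced tips or a lopsided band, often worst near the entry. Anchor to the vertebra and leave a slack loop in the lead.
- Cracking or coating loss from flexing would give focal macrophage clusters or giant cells around debris. Inspect the explants by SEM, and improve adhesion or limit bending if you find damage.

Start by plotting one value per animal against insertion attempts, surgery date and staining batch. With five per group, two difficult surgeries could produce the whole effect. Then add CD68 and a neuronal marker on spare sections, since DRGs have plenty of resident macrophages and a wider band needn't mean more neuron loss.

If the difference holds, implant both thicknesses by the same method, include insert-and-withdraw controls, and compare at about one and four weeks. An early difference that also appears in the controls points to insertion, while one that grows only with the probe present points to movement or material failure.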